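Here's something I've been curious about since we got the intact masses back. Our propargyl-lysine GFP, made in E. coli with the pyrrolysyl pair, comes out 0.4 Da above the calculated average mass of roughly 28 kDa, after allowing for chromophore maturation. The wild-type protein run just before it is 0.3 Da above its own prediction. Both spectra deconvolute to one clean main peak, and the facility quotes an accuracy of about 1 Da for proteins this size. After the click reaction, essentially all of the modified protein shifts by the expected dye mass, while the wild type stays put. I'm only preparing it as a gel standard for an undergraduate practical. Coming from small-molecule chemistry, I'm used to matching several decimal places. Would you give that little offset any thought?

No, that is an excellent match. An offset of 0.4 Da on 28 kDa is about 14 ppm, comfortably inside the facility's stated accuracy. Your wild type is also off by almost the same amount in the same direction, so the difference between the two proteins agrees with prediction to about 0.1 Da.

The decimal places you're used to come from measuring a resolved monoisotopic peak. Here you are estimating the center of an isotope envelope more than 10 Da wide, and calibration, deconvolution and even the atomic weights used in the calculation can move the comparison by a few tenths. The essentially complete dye shift, with none in the wild type, independently confirms that the alkyne is present and reactive.

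Report the calculated and observed masses to the nearest dalton, freeze the protein in single-use aliquots with the labeled material protected from light, and go ahead with the practical.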